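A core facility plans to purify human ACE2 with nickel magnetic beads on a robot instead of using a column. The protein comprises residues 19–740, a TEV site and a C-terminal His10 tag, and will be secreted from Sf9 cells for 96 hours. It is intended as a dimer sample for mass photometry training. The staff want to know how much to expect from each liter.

**1. Will the beads recover wild type efficiently?**

No. ACE2 is a carboxypeptidase and removes its own tag during culture. Secretion is normal, but beads need the tag just as columns do.

**2. What if someone needs active enzyme?**

Grow wild type with 1 mM EDTA from infection, use EDTA-resistant nickel beads, and restore zinc before assaying. Expect 1 mg/L or less.

**3. What should this facility make?**

It needs only the dimer, so it should make T371W, whose obstructed substrate pocket spares the tag. It should omit EDTA and plan on roughly 10 mg/L.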